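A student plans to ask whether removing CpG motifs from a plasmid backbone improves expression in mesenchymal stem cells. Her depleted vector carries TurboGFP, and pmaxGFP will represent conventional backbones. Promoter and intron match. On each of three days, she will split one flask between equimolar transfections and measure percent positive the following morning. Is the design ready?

Passage and density are the usual worries with these cells, but splitting one flask makes them equal within each comparison. What remains unequal is the molecule that generates the readout. Where such a molecule's own properties add to a score, they can create or conceal a difference between groups. Thus a bacterium with highly active surfactant can make an unimpressive halo on oiled agar, probably because its product hardly leaves the colony.

In this design, a less luminous reporter would leave expressing cells inside the negative peak. A real benefit of CpG removal could vanish, or a harmless change could look damaging.

Her vector has that handicap. Despite their close relationship, TurboGFP gives lower brightness and fewer positives than pmaxGFP's aggregating reporter when placed in the same backbone. Before starting, she should replace the kit's reporter with her exact TurboGFP insert, keeping its translation start context. She should gate on a nonfluorescent plasmid and record both intensity and percentage. The original pmaxGFP can stay in to show the reporter's contribution, but the backbone comparison must use the two TurboGFP plasmids.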